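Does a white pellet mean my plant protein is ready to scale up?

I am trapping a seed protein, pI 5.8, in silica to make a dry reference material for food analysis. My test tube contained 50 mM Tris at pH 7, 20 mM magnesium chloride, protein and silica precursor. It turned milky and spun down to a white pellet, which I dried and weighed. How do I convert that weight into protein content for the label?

Best answer: Pellets like yours form when the precursor condenses into silica and magnesium helps the particles clump. That can happen with most of the protein left in the liquid, so weight cannot tell you the content. Simply omitting magnesium may leave almost nothing filterable, since acidic proteins often fare badly in Tris, probably owing to weak attraction to anionic silica.

Move the protein into 50 mM glycine at pH 7.4 with nothing else added. This can bring nearly all of it into the solid. Keep a pH probe handy, because glycine offers little buffering at that value.

The approach rests on limited evidence, so verify it for your seed protein. Run it beside Tris alone and Tris containing 20 mM calcium chloride, with matching protein-free tubes. Use 1 mg of protein in 1 mL and prehydrolysed tetraethyl orthosilicate at 1:50. Give it an hour, spin at 14,500 × g, and wash with water. Captured protein equals the input minus what you assay in the supernatant and wash. Scale up the best condition, and base your label on protein actually recovered from the finished powder.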